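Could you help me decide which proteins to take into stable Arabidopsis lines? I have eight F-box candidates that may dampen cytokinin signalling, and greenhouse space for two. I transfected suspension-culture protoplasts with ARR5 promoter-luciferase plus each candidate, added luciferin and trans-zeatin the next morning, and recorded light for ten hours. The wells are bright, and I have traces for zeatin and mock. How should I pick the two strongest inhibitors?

Most people would pick the two dimmest zeatin traces, but that could rank mainly background. Overnight incubation raises basal light and masks most induction, presumably through accumulated luciferase. The reporter alone also responds too weakly to measure inhibition well. Repeat the assay before committing to plants.

Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, equalising DNA across four to six replicates. ARR2, a B-type response regulator, enlarges the hormone-specific signal roughly tenfold or more. Include reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with wild-type or non-phosphorylatable ARR22 as inhibited and inactive controls.

Six hours after transfection, split each sample, add 200 µM D-luciferin and read every five minutes at 25 °C. Add 1 µM trans-zeatin or mock at hour seven and continue until hour seventeen.

From post-treatment areas under the curves, calculate S = AUC(zeatin) − AUC(mock). Rank by 1 − S(ARR2 plus candidate)/S(ARR2). Confirm protein expression, and titrate ARR22 before trusting small differences, since excess ARR2 might hide weak inhibition.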